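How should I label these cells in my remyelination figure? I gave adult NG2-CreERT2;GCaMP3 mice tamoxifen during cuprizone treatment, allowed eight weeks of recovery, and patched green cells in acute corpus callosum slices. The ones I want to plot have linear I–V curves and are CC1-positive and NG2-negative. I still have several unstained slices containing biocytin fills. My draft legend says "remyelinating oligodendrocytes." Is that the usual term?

That term claims they make sheaths, which you haven't shown. I would write "differentiating (putatively premyelinating) oligodendrocytes, selected by live GCaMP3 fluorescence."

Cells acquire your staining pattern and a linear I–V before they wrap axons. Also, GCaMP3 gets dimmer with maturation in this line, so the cells that rebuilt the myelin may be the very ones you couldn't see. A longer recovery won't fix that.

Your spare fills can decide it. Stain for myelin basic protein (MBP) with 1% Triton and four nights in primary, then step through confocal sections at roughly 0.3 µm. Avoid projections, which create false overlap. If a filled process continues into an MBP+ sheath, you can call that cell myelinating. Trust a negative only where surrounding myelin is stained equally deep in the slice.

The dimming has only been described qualitatively, and lesions could behave differently, so also see whether anti-GFP reveals sheath-bearing cells in fixed sections that native fluorescence misses. To patch those, you'll want a reporter confirmed to remain bright in mature cells.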